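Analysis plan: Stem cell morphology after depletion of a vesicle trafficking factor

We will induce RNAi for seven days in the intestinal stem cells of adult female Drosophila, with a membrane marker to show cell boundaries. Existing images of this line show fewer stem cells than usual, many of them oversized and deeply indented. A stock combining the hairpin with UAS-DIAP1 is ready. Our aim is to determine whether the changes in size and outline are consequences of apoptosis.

A quick comparison with normal controls could credit the knockdown with changes that DIAP1 produced. DIAP1 alone can enlarge these cells, and indentation tends to increase with area in any genotype. Our main safeguards will therefore be a DIAP1-only baseline and shape comparisons at similar areas.

1. We will image age-matched control, DIAP1-only, RNAi-only and combined guts, and verify DIAP1 activity through reduced stem cell loss.
2. We will record each cell's area, aspect ratio (major/minor axis) and form factor (4π × area/perimeter²). Aspect ratio will help distinguish elongation from indentation, since both lower form factor.
3. Area distributions will be examined first. If DIAP1 enlarges cells, only further enlargement in the combined group will support an apoptosis-independent size effect. Comparable enlargement will be reported as inconclusive.
4. We will plot form factor against area and calculate Spearman correlations within each genotype. Evidence for both the enlargement and this relationship is limited, so our own measurements will decide whether adjustment is needed. If areas agree or shape is unrelated to area, we will use all cells.
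5. Otherwise, we will select an area interval occupied by every genotype, verify similar sizes within it, and report cell counts, as large control cells may be scarce.
6. Mann–Whitney tests on gut medians within that interval will compare the combined group with DIAP1 alone for persistence, and with RNAi alone for rescue. A secondary analysis will fit `form_factor ~ knockdown * DIAP1 * log(area) + (1|gut)`, with contrasts at shared areas. Unlike subtraction of the DIAP1-only mean, this allows slopes to differ.
7. We will repeat the tests with other interval limits and also present unadjusted results, because enlargement may be a true knockdown effect.

We will judge apoptosis unlikely to be the main cause of indentation if both size-matched RNAi groups are similarly deformed, and more deformed than DIAP1-only cells. This will not exclude other death pathways.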